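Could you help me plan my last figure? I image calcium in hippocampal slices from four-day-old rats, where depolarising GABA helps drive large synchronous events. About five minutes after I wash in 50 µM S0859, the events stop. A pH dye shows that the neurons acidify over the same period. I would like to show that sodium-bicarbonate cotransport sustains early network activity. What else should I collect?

Your events arise partly because GABA-A currents depolarise young neurons, so anything that closes those receptors can stop them. S0859 at your dose can eliminate postsynaptic GABA-A responses in minutes, leaving glutamate currents intact. Acidification does not settle the matter, since both actions can occur together.

1. Measure receptor function first, because the block is known only from culture. Use slices of the same age and the same exposure. Add tetrodotoxin and apply focal 30 µM isoguvacine before, during and after S0859. Spontaneous currents will not do, as they dwindle whenever a network falls quiet.
2. Record whole-cell with fixed chloride and strong pH buffering, and fit I = g(V − E_GABA) across several voltages. Compare 1 − g_drug/g_baseline with the loss in vehicle.
3. If g drops, match the drop with gabazine and image again. If events stop, receptor inhibition is a sufficient explanation.
4. Knock down the transporter and verify slower pH recovery.

Claim a transport role only if knockdown suppresses events with GABA-A conductance preserved. Until then, describe a drug effect with both explanations open.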